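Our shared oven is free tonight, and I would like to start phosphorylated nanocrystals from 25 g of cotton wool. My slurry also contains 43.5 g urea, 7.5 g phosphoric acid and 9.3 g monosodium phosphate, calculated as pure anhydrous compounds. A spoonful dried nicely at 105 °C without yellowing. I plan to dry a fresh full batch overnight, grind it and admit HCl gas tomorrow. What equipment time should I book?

Book the ventilated oven for three days and move the gas session to the end of them. One night at 105 °C probably leaves over half the urea. However clean that powder looks, HCl will blacken it nearly instantaneously at room temperature, and the damage is permanent.

Use a balance to decide when the batch is ready. Your solids total 85.3 g, and subtracting urea leaves 41.8 g. Tare the dish and chart the contents each morning and evening. After the water goes, urea loss continues steadily for about a day and a half, and its labile products need most of another day. Take the dish out when readings barely change and lie somewhat above 42 g, even if the top has tanned. These times are only guides for your dish.

Grind the solid and leave it in room air to gain about 6% water. The blackening is poorly understood, so test a spatula tip first and prolong curing if it fails. Reserve four reactor hours at approximately 1.1 bar, plus time for purging, neutralization, washing and microfluidization.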